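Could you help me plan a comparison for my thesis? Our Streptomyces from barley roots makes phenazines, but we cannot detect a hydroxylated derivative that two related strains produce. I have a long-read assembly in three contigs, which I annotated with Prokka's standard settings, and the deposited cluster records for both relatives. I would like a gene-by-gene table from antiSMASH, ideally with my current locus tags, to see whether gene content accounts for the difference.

The choice that matters most is to let antiSMASH call genes from your unannotated assembly. Standard Prokka gives RNA predictions priority and excludes coding sequences that overlap them. Even a weak tRNA prediction on the reverse strand of a hydroxylase gene could remove it, handing you just the explanation you expect. Requesting gene finding on the Prokka file would not help, as it applies only to records lacking genes.

1. Run the following, which also searches for characterised relatives:

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir barley barley.fasta`

2. Export both deposited records as nucleotide FASTA and repeat the run. Published annotations can have the same defect. Save their curated names and functions for your labels.

3. Assign corresponding genes using protein similarity and their order along the cluster. Then join your locus tags to the new calls by coordinates and strand. Flag anything that only one pipeline predicts.

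4. Wherever a gene seems missing, use a relative's protein as a tblastn query and view the DNA between the expected flanking genes. Be wary of a gene-length space holding nothing but a tRNA. Search the Prokka log for an exclusion there, or repeat the annotation with `--cdsrnaolap` and see whether the gene comes back.

5. Assess any clash. A full-length frame with close homologues at the same location argues for the gene. Doubt the tRNA if it runs antisense inside that frame, pairs badly in its stems, and has more typical counterparts elsewhere in your genome.

6. Give each entry one of five scores: present, present with an annotation conflict, disrupted, absent, or unresolved. Use unresolved when a contig or deposited record stops short of the site.

Evidence for this failure is limited and gives no rate, so your cluster may be unaffected. If you confirm that the Prokka file omits nothing there, you can keep using it. A recovered frame would neither prove enzyme activity nor disprove the tRNA.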